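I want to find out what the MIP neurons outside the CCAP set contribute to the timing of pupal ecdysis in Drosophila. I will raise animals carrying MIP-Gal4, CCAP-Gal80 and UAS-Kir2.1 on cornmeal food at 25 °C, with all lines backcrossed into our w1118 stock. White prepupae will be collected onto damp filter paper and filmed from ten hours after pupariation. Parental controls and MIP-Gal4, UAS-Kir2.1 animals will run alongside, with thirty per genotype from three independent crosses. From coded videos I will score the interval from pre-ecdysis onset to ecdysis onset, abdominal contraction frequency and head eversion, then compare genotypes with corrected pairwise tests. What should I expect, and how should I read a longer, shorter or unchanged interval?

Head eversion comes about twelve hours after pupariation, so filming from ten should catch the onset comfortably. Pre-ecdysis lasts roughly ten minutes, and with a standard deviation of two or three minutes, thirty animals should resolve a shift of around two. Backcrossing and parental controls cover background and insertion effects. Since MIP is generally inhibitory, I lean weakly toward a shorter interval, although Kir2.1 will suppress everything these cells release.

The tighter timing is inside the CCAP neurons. Does each shared cell make enough Gal80, early enough, to block this particular driver? The two transgenes use different promoters, so even a neuron that has expressed CCAP for days could have more Gal4 than its Gal80 can hold. I cannot assume that any segment is protected. Since CCAP neurons promote ecdysis, leftover Kir2.1 would probably lengthen the interval or hide a shortening, even in animals that evert their heads.

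Before interpreting the videos, I will put UAS-mCD8-GFP under MIP-Gal4 with and without CCAP-Gal80, and stain late prepupal nervous systems for GFP and CCAP, segment by segment. CCAP cells should lose GFP while the other MIP neurons keep it. If so, a shorter interval than in both parental controls suggests that those other neurons restrain the switch, a longer one that they promote it, and no change means no detectable requirement. If GFP persists in CCAP cells, longer or unchanged timing stays ambiguous until I repeat with a Gal80 line that passes this test.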